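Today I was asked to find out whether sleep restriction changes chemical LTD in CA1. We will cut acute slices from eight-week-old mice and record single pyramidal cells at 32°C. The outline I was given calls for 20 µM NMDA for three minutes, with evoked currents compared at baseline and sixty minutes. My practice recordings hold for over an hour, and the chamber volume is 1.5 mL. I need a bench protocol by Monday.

A rushed result could describe only the toughest neurons. If I just rinse out the NMDA, some cells may depolarize for good, and discarding them could distort any effect of sleep. The fraction left in a well-mixed bath is exp(−flow × time/volume), so at 3 mL/min mine needs ninety seconds to clear 95%. NMDA probably persists longer inside the slice, while depolarization removes magnesium block and keeps current flowing. I need to shut the receptors off with APV.

First, I will prepare carbogenated ACSF with, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate. The last two are said to help cells stay healthy.

Second, I will prime three lines with ACSF, 20 µM NMDA in ACSF, and 100 µM APV in ACSF. Matching their delays deserves the most care, because APV must enter just as NMDA stops entering.

Third, I will record baseline at 3 mL/min, give NMDA for three minutes, change directly to APV for five, and spend the remaining time in ACSF.

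Fourth, I will watch recovery. Around four minutes of firing should give way to a stable, nearly normal resting potential. In rested mice, currents should end up roughly a third smaller. Persistent depolarization means checking APV's actual arrival, while missing LTD means checking for premature APV or carryover.

Fifth, both sleep groups need time-matched controls given only APV, which should leave resting potential alone. I will compare changes against these because long recordings drift. Keeping APV present throughout induction should prevent LTD and confirm specificity.

I have no figure for how often plain washout fails or how much each ingredient helps, so I will log unrecovered cells by group during pilots. I also cannot interpret NMDA receptor responses until the APV has cleared.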